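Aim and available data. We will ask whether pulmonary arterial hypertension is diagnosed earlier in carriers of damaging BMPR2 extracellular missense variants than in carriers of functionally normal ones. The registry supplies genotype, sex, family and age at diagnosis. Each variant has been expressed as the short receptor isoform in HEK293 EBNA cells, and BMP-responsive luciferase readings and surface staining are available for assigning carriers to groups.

Group assignment. Existing readings will not qualify anyone for the normal group. Production cells can conceal defects in a receptor, and misplacing those carriers could blur the age difference. Evidence for this is sparse, so we will report how many assignments change on retesting.

Variants will be reassayed in endothelial and liver-derived cells with identical constructs, reporter and timing, using subsaturating DNA, serum starvation, unstimulated wells and surface staining. Controls will comprise wild type, empty vector, benign variants, a binding-defective variant and, where obtainable, a mild folding mutant. Any host that passes the folding mutant will be replaced.

Transfection-corrected activity will be (variant − empty vector)/(wild type − empty vector), with cut-offs from each host's benign and pathogenic controls. Passing in both new hosts will define normal, and failing in both will define damaging.

Outcome analysis. Assignments will be locked before ages are examined. We will regress age at diagnosis on group and sex, allowing for family clustering. Host-dependent and indeterminate variants will be excluded, then added to each group in turn as a sensitivity analysis.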